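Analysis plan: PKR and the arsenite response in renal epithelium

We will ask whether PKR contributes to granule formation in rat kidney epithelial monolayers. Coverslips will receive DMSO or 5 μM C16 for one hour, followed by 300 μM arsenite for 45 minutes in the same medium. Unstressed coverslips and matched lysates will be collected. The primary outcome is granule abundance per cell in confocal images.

Granule loss alone will not count as evidence for PKR. This C16 regimen can suppress assembly with eIF2α fully phosphorylated, even though arsenite relies chiefly on HRI. Suppression accompanies a cytoplasmic shift of HuR and TIA-1, which actinomycin D also produces.

1. Our deciding control will be each cell's mean nuclear HuR intensity divided by its cytoplasmic mean. A decrease relative to matched DMSO, with or without arsenite, will indicate relocation.
2. Granule signal will equal total granule area × (mean granule intensity − adjacent cytoplasmic intensity). We will use endogenous YB-1, since the TIA-1 background may change.
3. Lysates will be probed for phosphorylated and total eIF2α. Granule loss with preserved phosphorylation will place the block downstream or in parallel.
4. We will vary C16 concentration and lead time, then plot granule signal against the HuR ratio. Lower doses cannot be assumed to spare HuR.

We will credit PKR only if knockdown, or verified inhibition without HuR movement, also reduces granules. Relocation will be reported as an indicator, because its causal role is unproven.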